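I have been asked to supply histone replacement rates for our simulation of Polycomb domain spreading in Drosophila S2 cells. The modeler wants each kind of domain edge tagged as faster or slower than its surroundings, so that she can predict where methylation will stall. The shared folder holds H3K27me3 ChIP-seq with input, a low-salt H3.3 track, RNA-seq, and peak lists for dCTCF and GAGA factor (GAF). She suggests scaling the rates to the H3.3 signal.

That scaling could give her the wrong sign. H3.3 follows turnover across the genome, but at dCTCF-bound edges it peaks where labeling of new histones drops below the surroundings. Her model would erase methylation fastest where replacement is probably slow.

What I need is metabolic labeling data, such as CATCH-IT, from S2 cells. I will align the edges on their H3K27me3 transitions, point the active sides the same way, and split them by the proteins bound within 1 kb. For each class, I will compare labeling at the H3.3 peak, probably 200–600 bp into the active side, with labeling in its flanks. That comparison sets the tag. GAF sites should rise in both tracks, which gives me a positive control. I also need nucleosome density, since a shortage of nucleosomes could itself lower the label.

Until then, I will tag dCTCF edges as "H3.3-enriched, turnover unmeasured, probably locally slower." That direction rests on averages from one fly line and has no established size, so she should try a range of rates for the class.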